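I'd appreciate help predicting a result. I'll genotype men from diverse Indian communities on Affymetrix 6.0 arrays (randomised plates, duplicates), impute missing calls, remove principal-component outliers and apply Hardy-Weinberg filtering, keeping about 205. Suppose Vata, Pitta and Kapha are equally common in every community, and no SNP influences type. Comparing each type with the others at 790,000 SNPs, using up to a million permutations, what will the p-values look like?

Let's start with what could connect a man's genotype to his label. We have ruled out a causal effect, so the obvious candidate is ancestry. Indian communities differ in allele frequencies, and removing principal-component outliers won't erase those differences. But to confound the comparison, ancestry must also predict type, and we have made the types equally common in every community. Provided we recruit them in the same way, any imbalance is just the luck of the draw, which shuffling the labels already accounts for. A particular sample may be slightly inflated or deflated, but we expect no systematic excess.

Could processing create the connection instead? Randomised plates keep batch errors from tracking type. Imputing each type separately could turn chance differences into larger ones, but nothing in the plan calls for that. If we impute and filter everyone together, the labels remain exchangeable. Hardy-Weinberg filtering may discard some good SNPs because we have pooled communities, but it won't favour a type.

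Now we can count. With 790,000 null tests, we multiply each threshold by 790,000. Linkage disequilibrium makes the hits cluster and the counts vary more, without changing their expectation. With roughly 68 men against 137, low-frequency SNPs will give discrete, somewhat conservative p-values, so our figures may run a little high.

So we should see an approximately uniform distribution, a QQ plot close to the diagonal and an inflation factor near 1. Per comparison, we expect roughly 39,500 SNPs below 0.05, 790 below 0.001, 79 below 0.0001 and eight below 0.00001. Our three overlapping comparisons might give a couple of dozen hits at that last threshold, all by chance. The smallest p-values will lie around one in a million, which is also our permutation floor, so these pointwise permutation values cannot demonstrate genome-wide significance at 5 × 10^-8.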